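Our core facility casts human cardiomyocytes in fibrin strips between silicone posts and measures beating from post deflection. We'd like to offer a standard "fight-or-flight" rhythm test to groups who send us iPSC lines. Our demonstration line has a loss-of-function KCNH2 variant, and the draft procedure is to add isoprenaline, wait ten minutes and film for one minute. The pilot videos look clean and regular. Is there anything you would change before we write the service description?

Yes, I would change both the stimulus and the timing. Your procedure measures the muscle's beta-adrenergic response, but a KCNH2 variant can also make sympathetic neurons overactive. Their local release of transmitters can provoke extra beats even when isoprenaline makes the rhythm more even, so clients could get false reassurance.

1. Grow sympathetic organoids from the variant line and a matched control. Attach them at day 40 and allow six weeks for innervation.
2. Include matched control, matched variant, and control strips with variant neurons. Make spares, since around a third may not respond.
3. Film a baseline, then add 100 nM atropine to block the influence of cholinergic neurons.
4. Keep filming as you add 30 µM nicotine, and use the first 30 seconds. Waiting ten minutes could miss everything.
5. Report the change in interbeat interval standard deviation, visible extra beats and nonresponders.

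Experience is narrow and comes from rings, so validate your strips by checking for propranolol-reversible acceleration in controls and testing nicotine without neurons. Tell clients that nerve-driven irregularity can persist despite propranolol.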